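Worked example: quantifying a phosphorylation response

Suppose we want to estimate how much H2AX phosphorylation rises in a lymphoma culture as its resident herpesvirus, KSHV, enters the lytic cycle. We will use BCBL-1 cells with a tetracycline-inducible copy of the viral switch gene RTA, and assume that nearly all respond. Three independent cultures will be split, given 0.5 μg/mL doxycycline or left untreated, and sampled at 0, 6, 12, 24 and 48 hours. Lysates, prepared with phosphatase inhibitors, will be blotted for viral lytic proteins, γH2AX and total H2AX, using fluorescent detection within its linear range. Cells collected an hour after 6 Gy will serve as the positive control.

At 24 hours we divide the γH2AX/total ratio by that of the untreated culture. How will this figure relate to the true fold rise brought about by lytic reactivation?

Start with what each division achieves. Dividing γH2AX by total H2AX corrects for loading and for changes in the amount of the histone. Dividing by the untreated culture at the same time point then accounts for baseline phosphorylation and culture age. Because detection is linear and phosphatases are inhibited, the band ratios should be proportional to the phosphorylated fraction. Since nearly all cells respond, uninduced cells will scarcely dilute the signal.

The two cultures also differ in exposure to doxycycline, so we should ask whether the drug could raise γH2AX by itself. It would have to cause appreciable DNA damage or cell death within a day. However, 0.5 μg/mL is only about 1 μM, a routine induction dose. Doxycycline can mildly affect mitochondrial translation around this level, but outright toxicity generally needs concentrations roughly ten or more times higher. Any direct contribution should be negligible beside the response to lytic reactivation.

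The viral protein blots will confirm that reactivation is under way at 24 hours, the irradiated sample will confirm that the assay detects phosphorylation, and the three cultures will show how variable the estimate is.

The calculated figure should therefore approximately equal the true fold rise caused by lytic reactivation at 24 hours, within ordinary blotting error. A value of five, for example, means about five times as much phosphorylation per unit of H2AX.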